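How can material disappear during a step that seems to work? When FALCON-Phase software separates a genome's two parental copies, it keeps only the stretch of each alternative sequence that aligns to the main assembly. Unmatched ends are dropped, making the copies look too alike.

When bacterial surfactants are extracted into solvent at the wrong acidity, nearly all the product can leave the water without nearly all reaching the solvent. A layer between the liquids probably traps it. Both procedures collect from the expected place and miss what lies elsewhere.

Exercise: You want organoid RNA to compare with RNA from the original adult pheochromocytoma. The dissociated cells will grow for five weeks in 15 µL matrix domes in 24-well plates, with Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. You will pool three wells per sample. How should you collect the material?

Solution: The dome is the expected place, corresponding to the aligned stretch or the solvent, and collecting it alone selects cells by position. Limited observations show that these organoids can emerge outside it from about day 14, while cells inside contract into a separate dense cluster. Your "organoid" RNA could therefore largely describe that cluster, whose role is unknown.

Collect from the whole well, but keep the fractions apart. Feed gently by hand, checking the removed medium. At harvest, scan the well, save its medium, and rinse organoids off the surrounding floor. Only then dissolve the dome, labelling dense clusters separately. Rescan to compare recovery with the count.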